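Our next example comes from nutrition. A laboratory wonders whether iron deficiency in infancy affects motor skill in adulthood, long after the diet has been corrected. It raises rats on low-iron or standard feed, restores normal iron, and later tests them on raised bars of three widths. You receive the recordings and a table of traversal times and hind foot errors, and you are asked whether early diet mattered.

Begin by sorting every trial into a walk, a crawl or a failure, without knowing the diet. Settle the definitions first. Walkers keep their bellies up and their feet on top. Crawlers drag their bellies or clutch the edges. Any fall, jump or rescue is a failure.

Why does this come before the table? A mildly impaired animal can sometimes crawl fast enough to earn a normal time, and clutching may spare it foot errors too.

For each rat and bar, divide walks by all attempts, including the failed ones. Build a two-by-two table of diet against whether the rat walked most trials, and run Fisher's exact test at 0.05/3, or about 0.017. Do this for every width, because only the middle bar, or only the narrowest, may reveal anything. Add times and errors for each style, since dropping crawlers could remove your most affected rats. Check body size and strength, and confirm on a ladder.

The mouse evidence behind this advice is limited and varies among laboratories. Find out whether crawling costs your rats time on the same bar.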